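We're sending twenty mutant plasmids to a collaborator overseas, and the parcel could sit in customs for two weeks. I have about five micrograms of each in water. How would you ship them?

I'd dry them onto filter paper and ship at room temperature, where they'll keep for months.

Spot about 500 ng of each inside a pencilled circle on its own labelled piece of Whatman paper. Dry completely and bag separately to prevent cross-contamination. Keep the rest frozen as a backup.

Your collaborator can soak each circle in 50 µl of TE for ten minutes, transform 2 to 5 µl, and sequence a miniprep, since mutants are easily mixed up. Sealed screw-cap tubes with 1 to 2 µg in TE also travel well, and are better if they need the DNA directly.

Declare it as non-infectious, purified plasmid DNA for research, ask whether they need an import permit, and email the maps and antibiotic resistances.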